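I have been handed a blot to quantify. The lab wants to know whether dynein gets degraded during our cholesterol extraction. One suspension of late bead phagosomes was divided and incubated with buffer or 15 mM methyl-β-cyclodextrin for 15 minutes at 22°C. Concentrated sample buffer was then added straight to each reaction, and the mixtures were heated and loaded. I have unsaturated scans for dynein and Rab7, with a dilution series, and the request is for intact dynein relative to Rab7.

Is Rab7 a fair denominator here? It causes trouble when extracted phagosomes are separated from the surrounding liquid. About half their Rab7 and flotillin can be discarded with that liquid, while dynein remains bound in a more scattered arrangement. The ratio then doubles without any added motor, and transport may decline without any lost.

These reactions went into sample buffer whole. Any Rab7 that left the membrane still reached the gel, so extraction cannot have shrunk my denominator. The requested normalization suits this question.

I will subtract local background, use the dilution series to confirm linearity, and divide full-length dynein by Rab7 in each lane. Then I will divide the treated ratio by the buffer ratio. A value near one means no detectable loss of intact dynein relative to Rab7. A lower value, especially with smaller dynein fragments, points to degradation.

Labs do not all agree on what extraction releases, so anyone needing that answer should check bead-matched pellets. For these total reactions, I am going ahead with dynein over Rab7.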